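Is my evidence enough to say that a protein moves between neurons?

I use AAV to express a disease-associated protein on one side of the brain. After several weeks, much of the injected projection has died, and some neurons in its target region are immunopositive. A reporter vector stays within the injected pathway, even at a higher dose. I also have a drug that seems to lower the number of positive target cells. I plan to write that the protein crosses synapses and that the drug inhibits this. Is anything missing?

You need to see what the reporter does while the pathway is dying. Vector particles may travel to terminals, escape as those terminals degenerate, and transduce the target neurons. That is a leading explanation for your observation and could account for all of it. Reporter alone tests only intact axons, so raising its dose gives you no reason to prefer protein transfer.

1. Establish a toxic and a subtoxic dose. Source neuron survival is 100 times the count on the injected side divided by the count on the other side. Examine terminals with a marker specific to your pathway, because sprouting can conceal losses in general synaptic stains.

2. Compare those two doses with reporter alone and with reporter mixed into the toxic dose. The mixture is the group that matters most. Keep capsid, promoter and time to collection identical, and give both reporter groups the same total number of particles.

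3. Examine the target cell bodies. Reporter that turns up only when the projection degenerates means you should regard the spread as nonspecific and suspect released vector. If your protein turns up without reporter, despite degeneration and sensitive detection, protein transfer becomes more credible.

4. Ask whether the targets make the protein. Use in situ hybridization for transgene RNA and assay isolated target cells for vector genomes. A tissue punch will mislead you because it includes incoming axons. Protein with neither nucleic acid supports transfer.

5. Measure pathway survival with and without your drug. Preserving terminals could reduce vector escape while leaving protein propagation untouched.

For now, write that target neurons contained the protein after pathway degeneration and that your data cannot separate protein transfer from vector transfer.

Support for vector release is limited and indirect. Downstream reporter could also be leaked protein, which is why step 4 matters. None of this disproves protein propagation in disease.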